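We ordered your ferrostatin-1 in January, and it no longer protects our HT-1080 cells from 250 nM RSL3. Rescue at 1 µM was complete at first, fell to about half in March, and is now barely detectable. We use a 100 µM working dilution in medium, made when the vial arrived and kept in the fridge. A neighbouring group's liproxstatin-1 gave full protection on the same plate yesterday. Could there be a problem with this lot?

The likeliest cause is the working dilution rather than the lot. Ferrostatin-1 is an oxidisable antioxidant with limited water solubility, so over months in refrigerated medium it can degrade, precipitate or stick to the tube. Complete rescue at first shows that the material arrived active, and the gradual decline fits loss during storage. The liproxstatin-1 result shows that your cells are still dying by ferroptosis and can be rescued.

Please discard that dilution and make a 10 mM stock from any remaining powder in anhydrous DMSO, which is about 2.6 mg/mL. Store single-use aliquots tightly capped and protected from light, ideally at -80 °C, and replace them after about six months, or after a month or so at -20 °C. Dilute into medium only on the day of use. A 1 mM intermediate in DMSO, diluted 1:1,000, gives 1 µM with 0.1% solvent. Add it with the RSL3 or up to an hour beforehand, and renew it daily in longer experiments.

To check the lot, run one plate with fresh ferrostatin-1 from 10 nM to 2 µM against 250 nM RSL3. Include the old dilution at 1 µM before you throw it out, along with liproxstatin-1, RSL3 alone and a matched DMSO control, and read viability at about 24 hours. Active material should protect essentially completely at 1 µM, with half-maximal rescue typically in the tens of nanomolar. If you only have a frozen DMSO stock from January, test that. If everything went into medium, you will need a new vial, and borrowed liproxstatin-1 at 200 nM to 1 µM will cover you meanwhile.

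If the fresh solution works, the lot is fine, although I would repeat any recent experiments in which failure to rescue affected your conclusions. If a solution freshly made from properly stored powder fails while liproxstatin-1 protects, send us the lot number, storage details and plate data so that we can investigate and discuss a replacement.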